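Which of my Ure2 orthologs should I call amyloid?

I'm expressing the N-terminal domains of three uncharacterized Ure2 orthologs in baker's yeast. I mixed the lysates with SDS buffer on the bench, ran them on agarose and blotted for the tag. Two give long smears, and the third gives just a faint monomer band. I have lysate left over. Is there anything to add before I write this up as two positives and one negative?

Run all three again, boiled and unboiled, before calling the third negative. Some amyloids stay out of the gel until they have been boiled, possibly because heat breaks huge assemblies into smaller polymers. Your faint band could be just the soluble fraction.

Bring gently cleared lysate to 1% SDS and 50 mM DTT in sample buffer. Give one portion seven minutes in boiling water while another waits on the bench, load them next to each other, and blot the wells too. Include a soluble protein and a familiar heat-sensitive prion, whose collapse shows that the heating worked.

A polymer smear in either lane counts as evidence of amyloid. If number three smears only when boiled, score it positive. If the other two keep smearing, they stay positive, since insisting on collapse would discard heat-resistant amyloids. Monomer alone in both lanes means none was detected under your conditions.

The boiled-only pattern rests on little evidence, and nobody knows how common it is. Back up positives by checking cells for assemblies that bind thioflavin T and resist hexanediol.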